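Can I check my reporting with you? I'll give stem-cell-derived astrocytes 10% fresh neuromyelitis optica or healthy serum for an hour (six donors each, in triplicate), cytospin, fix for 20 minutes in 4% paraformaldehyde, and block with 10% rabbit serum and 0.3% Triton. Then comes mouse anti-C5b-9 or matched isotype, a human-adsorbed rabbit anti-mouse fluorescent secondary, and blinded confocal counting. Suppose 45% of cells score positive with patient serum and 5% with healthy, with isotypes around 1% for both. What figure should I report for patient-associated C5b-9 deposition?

Let's first ask what could make a cell fluoresce without complement activation. Patient serum can coat astrocytes with human IgG, which the secondary might recognise, and serum-damaged cells can be sticky. But our secondary is human-adsorbed, we block with serum from its host species, and the isotype slides carry the same coating and damage. To explain the result, nonspecific binding would have to label tens of percent of patient-treated cells. We see about 1% in both groups, so we can dismiss it.

Next we consider which cells reach the slide. Fresh serum contains active complement, so heavily attacked cells could disintegrate or be lost before counting, lowering the positive fraction. If we lost a tenth of the patient-treated cells and all were positive, the original fraction would be about 50% instead of 45%. It would take much heavier loss to change the picture. With an hour in 10% serum, human complement regulators on the cells, and permeabilised cells often still countable, we have no particular reason to assume that. Comparing cell yields between groups would reveal it.

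Now we can do the subtraction. Removing isotype background gives 44% and 4%, and the healthy value represents baseline staining with fresh serum. The background cancels, leaving the same difference as 45 minus 5.

We should report a patient-associated increase of about 40 percentage points in C5b-9-positive cells among those recovered. Alongside it we give the raw 45% and 5%, the 1% isotypes, and a confidence interval based on six donors per group.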